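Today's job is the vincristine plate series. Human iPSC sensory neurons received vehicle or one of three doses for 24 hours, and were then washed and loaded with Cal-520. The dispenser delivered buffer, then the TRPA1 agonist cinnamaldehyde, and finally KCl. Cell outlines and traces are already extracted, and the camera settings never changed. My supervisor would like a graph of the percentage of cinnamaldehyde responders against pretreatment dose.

Before looking at doses, I must fix a maximum that no response threshold may exceed. I'll pool the vehicle wells' buffer data and put this value, C, between their noise and clear KCl responses.

My reason is that vincristine might make neurons sensitive to the dispenser's jet. Even a minority firing at buffer would stretch the SD and lift an ordinary threshold into the range of real signals. The most excitable wells would lose the most responders, and my curve could slope the wrong way. Sharing that high threshold across doses would only spread the loss.

I'll measure smoothed peaks from the baseline preceding each addition, then score cinnamaldehyde against min(buffer mean + 3 SD, C), calculated from all cells in that well. A second graph will show the percentage exceeding C after buffer.

Those mechanically sensitive cells could pad the agonist count, so I'll rerun without them, remembering that this selects the population, and request antagonist wells. Support for this formula is narrow, so I'll also see whether the trend survives shifting C.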